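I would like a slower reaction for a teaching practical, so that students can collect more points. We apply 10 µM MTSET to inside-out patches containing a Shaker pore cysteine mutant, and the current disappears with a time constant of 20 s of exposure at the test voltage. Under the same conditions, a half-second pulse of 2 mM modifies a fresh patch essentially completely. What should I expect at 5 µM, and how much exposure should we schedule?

Expect a time constant of about 40 s, using τnew = τold × Cold/Cnew. This rule overstates the slowing when a reaction is already near its top speed, for instance when bound reagent must wait for the cysteine to become exposed. Your half-second pulse shows that any such wait lasts roughly a tenth of a second at most, which is trivial beside 20 s.

Halving the concentration will therefore halve the rate. Schedule 160 to 200 s of cumulative exposure with fresh reagent, and include reagent-free sweeps to track rundown.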